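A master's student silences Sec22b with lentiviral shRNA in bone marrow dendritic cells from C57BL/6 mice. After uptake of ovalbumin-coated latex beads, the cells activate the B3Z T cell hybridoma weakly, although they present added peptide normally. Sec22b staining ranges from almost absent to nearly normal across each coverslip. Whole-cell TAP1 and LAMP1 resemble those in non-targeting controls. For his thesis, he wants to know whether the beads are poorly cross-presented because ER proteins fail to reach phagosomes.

**1. Why do his controls leave the question open?**

They do not show storage endosomes, which carry insulin-regulated aminopeptidase (IRAP) and syntaxin 6 and can be largely lost after Sec22b shRNA. IRAP trims peptides, and its endosomes restrain phagosome maturation. Without it, antigen is destroyed sooner and cross-presentation suffers even though ER proteins still arrive. Normal whole-cell LAMP1 does not reveal how quickly phagosomes acquire it.

**2. Which measurement matters most, and how should he make it?**

He should relate both IRAP and syntaxin 6 to the Sec22b left in each cell, treating the variable silencing as a dose series. He co-stains Sec22b with these markers, GM130 and a LAMP1 control, adding EEA1 if there is room. He records at least ten confocal planes per stack, avoiding saturation and using identical settings for both cultures, then plots per-cell mean intensities.

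Selective depletion gives strong positive correlations for IRAP and syntaxin 6 but only a weak one for EEA1. GM130 may rise as Sec22b falls, and LAMP1 should stay level.

Syntaxin 6 also resides in the trans-Golgi network. To separate relocation from loss, he divides integrated density by area outside and inside the Golgi on sum projections and compares the outside-to-inside ratio between cultures. If both markers are normal, this explanation is unlikely.

**3. What should follow if the endosomes are depleted?**

He gives a 20-minute ovalbumin bead pulse, chases for zero or 40 minutes, and isolates phagosomes for flow cytometry. Premature LAMP1 and Rab7 with quicker ovalbumin disappearance would resemble IRAP deficiency. Phagosomal calnexin or TAP reports ER delivery separately. IRAP-knockout cells are the best comparator, because an inhibitor lowers presentation without detectably altering maturation.

Finally, he tests whether shRNA-resistant Sec22b restores endosomes and presentation, or confirms by Sec22b knockout. The depletion has been seen with only one hairpin, which may act off target, and its responsibility for the functional defect remains unproven.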